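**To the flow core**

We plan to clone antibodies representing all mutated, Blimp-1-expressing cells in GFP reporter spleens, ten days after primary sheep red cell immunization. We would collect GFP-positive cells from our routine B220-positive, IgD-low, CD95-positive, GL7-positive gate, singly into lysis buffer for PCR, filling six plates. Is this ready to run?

**Reply**

Poor growth after sorting is the usual concern, but your cells go straight into lysis buffer.

I would question making every cell display one trait, since real cases without it vanish unexamined. Maize geneticists can discard the correct fertility gene by demanding its mutation in every fertile descendant, when some owe their fertility to new mutations elsewhere.

Your absolute requirement is GL7, which apparently fades as Blimp-1 rises. Your antibody collection would underrepresent the more differentiated cells.

Please remove GL7 from the parent gate and plot it against GFP. Keep GL7-positive cells whether dim or bright. Among cells with little or no GL7, keep the bright ones, which are mutated, and reject the dim ones, which are mostly germline. Leave out conventional B220-intermediate, CD138-positive plasma cells too, and index-sort so that we can refine that border.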